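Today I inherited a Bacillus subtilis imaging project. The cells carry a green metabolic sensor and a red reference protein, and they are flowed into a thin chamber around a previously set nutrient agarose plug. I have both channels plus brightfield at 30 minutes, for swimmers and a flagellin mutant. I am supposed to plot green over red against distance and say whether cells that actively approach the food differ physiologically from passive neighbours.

Before taking any ratio, I need to know whether those passive neighbours exist. Non-swimmers can leave a nearly vacant zone beside a plug, probably because the suspension never displaces the liquid coating it. Swimmers enter within seconds, while diffusion may take longer than the whole experiment. Green over red in a vacant zone would just describe background, yet could look like a metabolic difference.

I will outline the gel in brightfield, count cells in 10 µm bands outward, and scale the counts to the distant plateau. The point where the mutant reaches half its plateau gives me the gap width. Bands with too few cells get no ratio, and I can make no claim about mutant physiology there.

For comparison near the source, I will request a swimming strain lacking the relevant receptor on nutrient plugs, plus the parent on buffer plugs, all imaged at 30 minutes.

I am extrapolating from E. coli in one chamber design. To check, I will see whether the flagellin mutant and cell-sized beads both leave an immediate gap around nutrient-free agarose.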